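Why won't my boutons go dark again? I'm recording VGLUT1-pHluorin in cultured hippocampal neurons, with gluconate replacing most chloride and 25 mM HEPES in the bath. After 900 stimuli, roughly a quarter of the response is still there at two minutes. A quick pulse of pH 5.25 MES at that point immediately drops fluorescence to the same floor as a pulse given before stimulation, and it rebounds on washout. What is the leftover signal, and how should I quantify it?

Most people would first use the acid pulses to measure reporter left on the surface, and that is the right move here.

Gluconate with 25 mM HEPES can produce a misleading plateau when retrieved vesicles, short of chloride, fail to overcome their trapped buffer. That fluorescence is internal and survives a brief acid pulse. Yours drops straight to the prestimulus floor, so there is no detectable pool of partly acidified vesicles to explain. You don't need a HEPES series to interpret it.

For each pulse, subtract fluorescence during acid from fluorescence just before acid. Subtract the prestimulus difference from the late difference, then divide by the stimulus-evoked rise. This gives the extra surface signal as a fraction of the response, which should be about a quarter from your description. Check bleaching with an unstimulated recording, and summarise by coverslip.

Report it as reporter that has not been retrieved by two minutes. Why it remains is a separate question. Long trains can outrun endocytosis, so compare the same train in normal saline at matched free calcium before blaming the solution.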